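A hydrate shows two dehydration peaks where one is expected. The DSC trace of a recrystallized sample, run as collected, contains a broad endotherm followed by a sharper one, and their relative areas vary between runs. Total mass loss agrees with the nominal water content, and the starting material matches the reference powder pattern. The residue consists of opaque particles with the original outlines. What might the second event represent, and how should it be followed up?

The second event is most likely the same dehydration, delayed in the larger crystals. Water leaves fines and surfaces first, while the interiors hold theirs until the dehydrated shell cracks. An unground sample gives each pan a different mix of sizes, which explains the varying areas at constant total loss. The preserved outlines argue against bulk melting, but do not exclude liquid inside. In millimetre-sized gypsum, trapped water appears to dissolve and recrystallize the interior, though your hydrate may differ.

I would follow up in this order:

1. Compare gently ground powder with intact crystals, using 2 to 3 mg in open pans at 10 °C/min under dry nitrogen. Check by XRD that grinding preserves the hydrate. If the powder gives one earlier peak, size is the explanation, and a fine sieve fraction should give reproducible runs.
2. Heat a few crystals under silicone oil on a hot stage, watching for liquid pockets while they are still transparent. Cracking and a burst of bubbles near the second peak support trapped water.
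3. If both peaks survive grinding, run TGA at 1 to 2 °C/min. A reproducible stoichiometric step suggests a lower hydrate, which XRD between the events should reveal as a new pattern. If the second event involves no mass loss, look for a solid transition in the anhydrate by XRD on either side of it.

Keep sample mass and lid type constant, because retained vapour can itself split a dehydration peak.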